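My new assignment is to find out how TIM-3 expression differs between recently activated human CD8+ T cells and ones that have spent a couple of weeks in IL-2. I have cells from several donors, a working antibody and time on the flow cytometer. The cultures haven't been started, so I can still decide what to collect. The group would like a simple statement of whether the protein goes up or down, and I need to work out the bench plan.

Most people would begin by staining live cells at both ages and comparing brightness. But that counts only what is on the outside, and older effectors can keep the bulk of their TIM-3 within. I could end up saying "down" when the protein had gone up. I need surface and total readings from every sample.

At each collection I'll set aside a whole-cell lysate, stain the remaining cells with fixable viability dye and anti-CD8, and make two portions. Each will sit on ice with saturating anti-TIM-3 for 30 minutes. After washing, I'll fix them with 2% paraformaldehyde for roughly 15 minutes, wash again and permeabilize. Five minutes of 0.1% Triton is my starting condition, provided a pilot shows that the epitope and fluorophores hold up.

Following a serum block, my total portion gets 30 more minutes with the identical conjugate, while my surface portion waits in buffer. Both get two washes before acquisition.

I'll need fluorescence-minus-one tubes treated the same way. Those won't tell me how sticky permeabilized cells are, so I'll choose the second antibody dose by titrating against resting Jurkat cells.

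Each median minus its own background gives me S for surface or T for total. Every donor then gets two answers, S(late)/S(early) and T(late)/T(early). A shrinking S/T would hint at more being held inside, though I can't read it as a true fraction when fixation affects binding.

I shouldn't presume the outcome, as the evidence is slim and this staining scheme still needs validating. I'll blot the lysates to check T, or to substitute for it if necessary, with qPCR as backing and confocal images for location. Even if the late surface signal is faint, I won't conclude that TIM-3 has stopped working.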